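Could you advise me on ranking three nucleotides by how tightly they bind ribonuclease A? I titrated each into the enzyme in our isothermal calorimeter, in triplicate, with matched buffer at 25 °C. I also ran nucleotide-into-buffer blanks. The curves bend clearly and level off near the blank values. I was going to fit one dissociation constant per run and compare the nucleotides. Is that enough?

Each calorimeter injection gives a single heat for the whole sample, so a run supplies just one binding curve. Extra care over probe choice is needed in fast-exchange NMR, where several protons on a molecule each supply a curve and can imply different affinity orders. Because you measured heats, you have no competing probes to pool or leave out. Your plan is the right one.

Integrate the injections and subtract the dilution blanks. Fit each run to the standard one-site model, obtaining the dissociation constant (Kd), enthalpy and stoichiometry. Use the version in your instrument's software, which accounts for dilution and for the nucleotide consumed by binding. Check that the residuals show no trend and that the stoichiometry is near one. If it is not, recheck your concentrations first.

Then average log Kd over each triplicate and calculate confidence intervals from the variation between runs. Put the lowest Kd first, and treat two nucleotides as unresolved when the interval for their difference includes zero.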